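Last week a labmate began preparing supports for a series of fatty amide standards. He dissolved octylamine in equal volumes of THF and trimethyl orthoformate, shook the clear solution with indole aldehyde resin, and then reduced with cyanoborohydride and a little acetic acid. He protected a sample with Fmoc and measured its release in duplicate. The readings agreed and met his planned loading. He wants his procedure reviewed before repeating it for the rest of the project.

His procedure is appropriate, and he can repeat it. Orthoformate becomes a concern with poorly soluble, unprotected ω-amino acids that are loaded from 3:2 acetic acid/methanol. Under those conditions, abundant 3 Å molecular sieves, taken out before reduction, appear to give about threefold higher loading, although the evidence is slight.

Octylamine has no carboxyl group and dissolved readily in his THF mixture. His imine forms without bulk acetic acid, and the small amount added during reduction is ordinary practice. The usual sequence applies, with the amounts and times that already worked for him.

1. Swell the resin in dry THF so that reagents can reach the sites inside the beads.
2. Add excess octylamine in 1:1 THF/trimethyl orthoformate and shake. The orthoformate consumes the water released as the imine forms.
3. Add NaBH3CN and the same small charge of acetic acid. Keep the vessel vented in a fume hood because hydrogen and HCN may be released, and handle the filtrates as cyanide waste.
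4. Wash thoroughly with THF, DMF, methanol and dichloromethane to remove unbound amine and reagents, then dry.
5. Swell a test portion in DMF and react it for 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA. Wash well and dry until its weight is steady.
6. Weigh a sample, release the Fmoc with piperidine, and measure absorbance at 301 nm with a 1 cm path. Multiply absorbance by the volume in mL and the dilution factor, then divide by the product of 7.8 and the mass in mg to obtain mmol/g.
7. Divide the intended scale in mmol by that loading to get the resin mass in grams, repeating the measurement for each batch.

If another soluble amine later loads poorly, a small parallel test of both dehydrating agents would be reasonable. Nothing in the present work calls for a change.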